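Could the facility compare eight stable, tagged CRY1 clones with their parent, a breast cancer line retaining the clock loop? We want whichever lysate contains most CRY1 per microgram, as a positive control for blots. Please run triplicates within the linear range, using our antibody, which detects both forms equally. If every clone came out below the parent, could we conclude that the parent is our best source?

Masking of the antibody's site by the tag would be the usual concern, but you have equal detection of both forms.

Ranking by amount can wrongly exclude candidates when amount stands in for something else, and the two come apart. CRY1 clones are a case in point. They can repress their targets strongly while holding less total protein than the parent, probably through feedback on CRY1's production and stability.

That may well happen in yours, but it causes an error only if you infer activity from abundance. You want abundance itself. A highly active clone with little CRY1 still makes a weak blot control.

So yes, that result would make the parent your best source among these lines. We will load equal protein, sum the tagged and native bands, and recommend the lysate with the highest reproducible total.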